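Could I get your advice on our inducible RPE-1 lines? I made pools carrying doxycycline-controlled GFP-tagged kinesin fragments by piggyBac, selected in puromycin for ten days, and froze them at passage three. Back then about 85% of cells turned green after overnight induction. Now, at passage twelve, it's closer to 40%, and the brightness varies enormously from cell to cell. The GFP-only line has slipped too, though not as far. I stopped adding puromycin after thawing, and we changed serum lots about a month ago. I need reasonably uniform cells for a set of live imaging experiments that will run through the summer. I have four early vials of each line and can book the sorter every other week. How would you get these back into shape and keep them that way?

I'd restart from an early vial, sort once, and bank enough cells to use fresh thaws all summer. The likeliest cause is transgene silencing plus overgrowth by poor expressers, since even GFP alone has slipped. Leaky expression of the fragments probably adds a growth penalty.

Before relying on puromycin, run a kill curve on your parental cells. Standard hTERT RPE-1 cells already carry a puromycin resistance gene, so your selection may have been weak. If roughly 10 to 20 µg/mL distinguishes your lines from the parent, maintain them at the lowest effective dose. Otherwise, rely on sorting.

Thaw one vial per line into tetracycline-free serum. Compare early and late cells by flow, with no doxycycline and with 10, 100 and 1,000 ng/mL of a fresh stock overnight, in both serum lots if possible. If only the early cells induce well, it's drift. If both are poor, suspect the doxycycline or medium. GFP without induction points to leak or tetracycline in the serum.

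For the sort, induce for 12 to 16 hours and collect a narrow, moderate GFP window, avoiding the brightest 5 to 10%. Aim for at least 100,000 cells per line through a 100 µm nozzle, then wash out the doxycycline. Kinesin fragments can disrupt mitosis, so keep induction brief. If the uninduced cells leak, use the following sorter slot to collect those that are dark without doxycycline.

Expand, test for mycoplasma, and freeze 15 to 20 vials per line. Use each thaw for about four weeks, keep stock cultures uninduced, and replace them if induction falls below about 80%. Reserve one serum lot for the whole series. For imaging, tune expression by induction time at a saturating dose, since low doses often give patchy responses.

If the sorted pools still vary too much, pick clones and keep two or three per construct. That takes four to six weeks, so seed a few 96-well plates at the first sort as insurance.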